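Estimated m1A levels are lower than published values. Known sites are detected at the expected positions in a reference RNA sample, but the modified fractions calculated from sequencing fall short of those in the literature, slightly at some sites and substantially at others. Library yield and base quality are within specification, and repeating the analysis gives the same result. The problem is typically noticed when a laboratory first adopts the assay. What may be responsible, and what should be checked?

The likeliest explanation is that the sequencing signal is being treated as the modified fraction without calibration. At m1A, reverse transcriptase may stop, misincorporate or insert the correct base. The proportions depend on enzyme, reaction conditions, neighbouring sequence and possibly RNA folding, so an uncalibrated assay underestimates by different amounts at different sites, even those with similar flanks.

First, check that the comparison is equivalent. Published values may come from LC-MS, combine stops and mismatches, include a calibration, or come from antibody-enriched RNA, which raises the apparent fraction. Running the published raw data through the local pipeline is the quickest way to separate analysis from bench problems. If those values also come out low, examine mismatch limits, soft clipping, minimum read length and the handling of multicopy genes. Repeating an unchanged analysis tests none of these.

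If the published values are reproduced, check reverse transcription and cleanup. Match the original enzyme, buffer, dNTP concentration, temperature and time. Poor readthrough removes modified molecules from mismatch counts, and a longer incubation with Induro or TGIRT often helps. For assays that count stops, compare insert size distributions and retain shorter products if necessary. A stop at tRNA position 58 leaves only about 18 nucleotides and is easily lost.

Next, consider chemical loss. Heat and alkaline pH convert m1A to m6A, which reads as ordinary A. Compare the usual preparation with one using milder fragmentation or deacylation. Nucleoside LC-MS before and after treatment can confirm the conversion.

The reference RNA may also really differ, particularly at partially modified sites that vary with cell type and growth conditions. A nearly fully modified site, such as m1A1322 in human 28S rRNA, is a useful anchor because a low value there points to the method.

To check the response, process mixtures of modified and unmodified oligos at 0, 25, 50, 75 and 100% through the whole workflow, matching each important sequence context and verifying m1A purity. Their slope may not transfer to native RNA, so for absolute fractions, calibrate each site by LC-MS with an isotope-labelled standard, using an isolated RNA or fragment from the same preparation that carries only that m1A. Otherwise, report background-corrected values as lower bounds and compare each site across identically processed samples, without ranking different sites.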